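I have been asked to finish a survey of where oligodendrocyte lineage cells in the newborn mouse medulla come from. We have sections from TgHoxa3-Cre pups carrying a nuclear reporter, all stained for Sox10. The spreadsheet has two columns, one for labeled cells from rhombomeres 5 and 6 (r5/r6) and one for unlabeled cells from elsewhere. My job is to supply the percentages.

My difficulty is the second column. TgHoxa3-Cre recombines r5 and rostral r6 but misses caudal r6, so any glia born there would be entered under "elsewhere." I need MafB-Cre, which includes the whole of r6, for the main estimate.

I will breed each of these lines, and Egr2-Cre, separately to our reporter. In matched embryos, the back edge of the Egr2-Cre r5 stripe will show me where r6 starts, and I can measure how far the other domains continue. The boundary evidence is limited and comes from work on neurons, so I want to see coverage in the progenitor zone myself.

For each pup, I will divide reporter-positive Sox10 cells by all Sox10 cells. A population marked by all three drivers points to r5, by both broad drivers without Egr2-Cre to rostral r6, and by MafB-Cre alone tentatively to caudal r6. I must also rule out late Cre expression and avoid counting neighboring microglia, which express MafB.

Meanwhile, I am renaming that column "unlabeled, caudal r6 untested."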